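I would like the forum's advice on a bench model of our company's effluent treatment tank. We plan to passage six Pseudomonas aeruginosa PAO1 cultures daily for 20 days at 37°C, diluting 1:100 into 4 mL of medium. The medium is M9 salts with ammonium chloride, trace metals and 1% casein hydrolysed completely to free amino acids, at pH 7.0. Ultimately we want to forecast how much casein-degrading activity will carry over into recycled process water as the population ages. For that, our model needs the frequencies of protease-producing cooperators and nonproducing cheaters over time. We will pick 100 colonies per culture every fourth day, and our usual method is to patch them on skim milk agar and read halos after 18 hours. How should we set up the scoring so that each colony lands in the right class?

My first thought is to call a colony with a halo a cooperator and one without a cheater. Those labels come from growth on intact protein, where secreted protease releases food that nonproducers can share without paying. Here the casein is already free amino acids, and ammonium supplies further nitrogen, so protease provides essentially no nutritional benefit to exploit. A halo can identify a producer, but no threshold can establish cheating in these cultures.

Might nonproducers then simply never appear? I wouldn't count on that. Each transfer allows log2(100) ≈ 6.6 generations, giving about 6.6 × 20 = 132 overall. That is enough for lasR mutants to spread through lower costs or altered metabolism. They might exploit some other shared product, but milk agar would not show that.

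Does the plate still measure something useful? It contains intact casein, so it tests the capacity to degrade it. However, a poorly growing patch can look negative, and quorum-sensing mutants can retain weak clearing. Nor does capacity on agar fix how much enzyme a strain secretes in your liquid medium, which is what the forecast needs.

I would therefore keep the 18-hour assay and name the classes producer and nonproducer, recording the clearing width beyond the patch edge so that weak producers remain visible. Score only patches that have grown, against ancestral PAO1 and a protease-deficient control on each plate. In the model, fit their frequency changes without assuming that nonproducers depend on producers. I am confident about that relabelling, and I expect, less certainly, that producers will decline without the population collapsing.

My two precautions are to measure casein-degrading activity in cell-free supernatant at each sampling, and to check whether the real tank receives intact protein. If it does, this medium risks selecting a different population from the one you want to forecast.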